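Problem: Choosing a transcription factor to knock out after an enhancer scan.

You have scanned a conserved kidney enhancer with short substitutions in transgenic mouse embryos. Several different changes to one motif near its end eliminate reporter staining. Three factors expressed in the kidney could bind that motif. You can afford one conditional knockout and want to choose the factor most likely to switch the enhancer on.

Blank staining can arise because an essential activator no longer binds, or possibly because a damaged local protein complex disables the rest of the enhancer. Independent substitutions can share either effect, so your scan alone cannot justify the knockout.

First truncate past the motif and its neighborhood, preferably at two endpoints. Run these beside the wild type and two substitutions that destroy the whole motif while preserving spacing. Score the fraction of transgenic embryos expressing, along with pattern and strength.

If both kinds of change reduce staining, proceed to ranking the factors, remembering that truncation removes other sites too.

If truncation preserves staining, postpone the knockout. Invert about 50–80 bp around the motif, with and without a substitution, and repeat with different breakpoints. Expression from both versions supports local disruption, although how often such rescue occurs is unknown.

Before abandoning the candidates, especially if inversion fails to rescue, mutate adjacent sites alone and with the original substitution. Increased or restored staining suggests a repressor whose removal concealed a real activator. Confirm relevance to the native gene by editing the endogenous enhancer.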